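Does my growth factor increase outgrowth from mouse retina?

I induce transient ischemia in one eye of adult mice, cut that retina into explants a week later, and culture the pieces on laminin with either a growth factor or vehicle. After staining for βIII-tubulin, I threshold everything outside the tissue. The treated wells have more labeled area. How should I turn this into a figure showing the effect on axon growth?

Best answer: Your labeled area arises as axons extend and as Müller cells and astrocytes crawl out of the tissue. Ischemia increases that migration, and some of these glia express βIII-tubulin. A factor that encourages glia could therefore enlarge the area without adding an axon.

Co-stain for the glial marker GFAP and for nuclei, and image all around equally sized explants. With treatments concealed, count thin, continuous, tubulin-positive, GFAP-negative fibers crossing a line 200 µm from the edge. Glial processes can reach that far without a visible nucleus, so check GFAP at every crossing. Separate overlaps in confocal sections, because erasing GFAP-positive pixels also erases axons lying on glia.

Average about five to eight attached explants per retina for each treatment, as tissue allows, and plot paired counts for each mouse. Separately show double-positive cell counts and outside GFAP area divided by explant area.

The evidence is limited and comes from rats, so estimate the glial share in your own images. Until then, your increase could represent axons, glia, or both.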